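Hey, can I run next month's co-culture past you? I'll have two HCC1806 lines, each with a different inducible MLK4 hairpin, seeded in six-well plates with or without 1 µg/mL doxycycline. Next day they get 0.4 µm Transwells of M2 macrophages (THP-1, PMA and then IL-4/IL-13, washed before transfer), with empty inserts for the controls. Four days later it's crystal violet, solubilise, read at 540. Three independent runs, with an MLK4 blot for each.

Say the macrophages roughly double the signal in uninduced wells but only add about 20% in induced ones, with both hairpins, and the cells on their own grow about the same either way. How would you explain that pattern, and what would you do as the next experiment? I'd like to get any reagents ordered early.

Let's draw both compartments, because doxycycline crosses the membrane. The macrophages see it too, and both hairpins share that exposure. We have about 2 µM, which can dent mitochondrial translation and might soften the M2 phenotype, although direct metalloproteinase inhibition generally needs much more. Equal monoculture growth argues against tumour cell toxicity. To explain our result, the drug would have to remove about 80% of the stimulus from already polarised cells. A modest contribution is more plausible.

Next, could the inserts carry over PMA or IL-4/IL-13? PMA is sticky, but the polarisation medium and washes should remove most of it. Any residue reaches both arms, so it could affect what we call the stimulus without creating the doxycycline dependence.

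Then there's crystal violet, which levels off in confluent wells. That would compress our highest signal and understate the difference.

So, with knockdown confirmed, we'd read this as MLK4 being largely dispensable for basal growth but needed for most of the response to soluble macrophage signals. Next we should ask whether it acts in receiving those signals or in prompting the macrophages to make them. We'd give both lines macrophage-conditioned medium made without doxycycline, with and without induction. If the defect persists, the tumour cells' response is impaired. If it disappears, we'd look at two-way signalling, with a non-targeting line in Transwells, with and without doxycycline, revealing any drug effect on macrophages. Let's order that control, hairpin-resistant wild-type and kinase-dead MLK4 for rescue, a cytokine array, EdU, and phospho-p65, phospho-ERK and phospho-JNK antibodies.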